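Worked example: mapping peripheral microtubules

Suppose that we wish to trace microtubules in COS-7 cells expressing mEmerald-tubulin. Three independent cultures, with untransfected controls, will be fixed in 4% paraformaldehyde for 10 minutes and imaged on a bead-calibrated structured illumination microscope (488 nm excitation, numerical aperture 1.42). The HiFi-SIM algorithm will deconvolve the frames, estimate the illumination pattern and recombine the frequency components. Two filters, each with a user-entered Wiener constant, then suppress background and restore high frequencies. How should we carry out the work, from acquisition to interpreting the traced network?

The thin edge of a COS-7 cell suits structured illumination well, and we expect to see separate filaments at a lateral resolution of roughly 110 to 120 nm.

Add the fixative prewarmed to 37 °C, and choose flat cells with modest expression. Use the untransfected cells to establish background. Collect every pattern phase and orientation with good signal, no saturation and little bleaching, keeping the settings constant across cultures. Check that the estimated pattern agrees with the bead calibration, then reconstruct with the default Wiener constants and record their values. Sum the raw frames to obtain a matching widefield image. Trace filament centrelines within a fixed distance of the cell edge, and measure length per unit area, orientation and curvature. Summarise by cell and then by culture, giving three independent replicates.

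Could the traced network depend on the Wiener constants? These set the balance between sharpness and noise. Very small values amplify noise into fine mottling, while very large ones blur close neighbours together. To change the map, they would have to create, erase or displace lines running for micrometres. The filters, however, reweight spatial frequencies without shifting their phases, so over a sensible range they mainly alter contrast and apparent width, leaving centrelines in place. Peripheral microtubules are bright, mostly well separated and overlaid by little out-of-focus light, and most will be visible in the widefield image too. Careful tuning is therefore unnecessary for this task, and one pair of constants can serve throughout.

The straightforward reading holds. Each 25 nm microtubule will appear about as wide as the resolution limit, and filaments closer than that will count as one track. At that scale, we can interpret the traces as the paths of the labelled microtubules in the fixed cells, and report their density, orientation and curvature.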